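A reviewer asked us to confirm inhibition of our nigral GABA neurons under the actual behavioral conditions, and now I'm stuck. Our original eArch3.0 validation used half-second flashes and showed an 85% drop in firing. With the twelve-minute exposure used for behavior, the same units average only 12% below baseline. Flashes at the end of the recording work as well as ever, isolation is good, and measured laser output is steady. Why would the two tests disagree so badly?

My best bet is that the inhibition fades during sustained light, which with eArch3.0 can happen within a minute. Half-second flashes capture peak Arch current, but with longer exposure the current may decline, proton pumping may shift pH, and the cells and circuit may compensate. Nigral GABA neurons also inhibit each other, so suppressing them removes some of their own inhibitory input. Recovery in darkness would explain why your final flashes still work.

Replot the existing recordings in five-second bins, unit by unit, with finer bins around light onset and offset.

- Strong suppression that decays supports adaptation. Change opsin, or try shorter epochs with dark recovery periods, setting their length from the decay.
- Firing that climbs over tens of seconds could also reflect heating. Run the same exposure in opsin-negative animals, and reduce power or duty cycle if their firing changes.
- If some units stay suppressed while others rise above baseline, your average is hiding a mixed response, probably from local disinhibition. Better viral and light coverage may help.

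In the next recording, interrupt the light for two seconds every few minutes. A jump in firing means Arch is still restraining the cells against compensation, while little change suggests it has lost its effect. Keep some uninterrupted runs at the exact behavioral settings for the reviewer, with five to ten minutes of baseline and recovery. I wouldn't increase power, since that adds heat.

If you need all twelve minutes, pilot eNpHR3.0 with about 10 mW of 532 or 561 nm light, since it can sustain inhibition that long in neighboring VTA GABA neurons. Its advantage over Arch varies between preparations, so check that late suppression matches early suppression in your cells, and look for rebound from chloride loading. Also consider hM4Di or soma-targeted GtACR2, validated over the full duration. GtACR2 needs much less light, although its effect depends on the chloride gradient.

For the reviewer, report the time course and reanalyze behavior in matching windows. If both effects are concentrated early, you have a defensible, narrower claim. If the behavior persists after firing recovers, these data don't support attributing it to sustained silencing.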